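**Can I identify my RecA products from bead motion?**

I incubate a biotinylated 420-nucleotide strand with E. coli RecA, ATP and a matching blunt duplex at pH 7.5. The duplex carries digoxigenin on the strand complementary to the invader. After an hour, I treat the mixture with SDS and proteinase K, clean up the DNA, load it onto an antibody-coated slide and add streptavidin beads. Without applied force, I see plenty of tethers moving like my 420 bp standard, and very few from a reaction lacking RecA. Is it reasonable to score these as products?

Your DNA reaches the slide only after the reaction has been stopped. Exchange therefore happens in bulk solution, where blunt duplexes are workable substrates, and the beads merely report what has already formed. Yes, score them as you propose.

Short blunt targets cause trouble when they are immobilized first and must undergo exchange on the surface without force. That arrangement gives hardly any events at pH 7.5, so people leave 35–40 nucleotides complementary to the invader exposed at each end of the anchored strand. Your order of operations gives you no reason to rebuild anything.

Measure the standard with the same beads, buffer and camera settings, and use its distribution to fix an acceptance window. Exclude stuck beads and asymmetric tethers, then count those within the window over equal areas, loading equal amounts of DNA. Report the no-RecA counts alongside them, and include a heterologous invader to check dependence on homology. Treat the counts as relative yields, since DNA recovery and bead attachment also affect how many tethers you see.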